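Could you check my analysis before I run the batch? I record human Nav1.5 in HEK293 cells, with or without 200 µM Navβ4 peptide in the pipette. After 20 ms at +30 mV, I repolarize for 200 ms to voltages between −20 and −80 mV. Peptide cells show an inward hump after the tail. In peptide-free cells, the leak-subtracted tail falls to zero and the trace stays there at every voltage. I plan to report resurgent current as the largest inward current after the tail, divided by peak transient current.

Your peptide-free traces stay at zero once the tail is over, and that makes your plan sound. A search across the whole step goes wrong when a second inward current develops without any blocker. Nav1.9 has one, probably window current, which builds over tens of milliseconds and persists. In that channel, the fast resurgent peak at about 2 ms needs its own early measurement window, with no subtraction of late current. Your controls show nothing that could compete with the hump, so run the batch as intended.

1. Use the peptide-free cells to find when the tail has largely decayed at each voltage.
2. Take the largest leak-subtracted inward current from that time to the end of the step.
3. Divide by the same cell's peak transient current and multiply by 100.
4. Plot this percentage against repolarization voltage for both groups, using identical search limits.

The control values will show how much noise alone contributes. You can report the peptide-dependent hump as resurgent current.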